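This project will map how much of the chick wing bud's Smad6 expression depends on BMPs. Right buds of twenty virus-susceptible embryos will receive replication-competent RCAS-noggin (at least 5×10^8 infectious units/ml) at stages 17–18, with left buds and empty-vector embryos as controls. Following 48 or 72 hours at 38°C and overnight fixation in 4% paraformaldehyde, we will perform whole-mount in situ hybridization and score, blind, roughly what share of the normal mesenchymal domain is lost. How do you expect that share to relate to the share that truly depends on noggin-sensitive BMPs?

Let's ask what the method needs from the tissue. RCAS is an avian retrovirus that relies on a suitable receptor, dividing cells and time to spread. Here we have susceptible chick embryos, a rapidly proliferating wing bud and a high titre, which is just the setting it suits.

Our first worry is incomplete coverage, since Smad6 in unreached tissue would look independent of BMPs. Expression takes roughly a day to become substantial, but we allow two or three, during which the virus keeps spreading. Noggin is also secreted, so uninfected cells can be blocked by their neighbours. Smad6 is a direct feedback target whose RNA should fall within hours of losing the signal. A large underestimate would need broad regions beyond noggin's reach, which we might see after an occasional poor injection but shouldn't expect routinely.

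Next, whole-mount hybridization relies on probe penetration, and our buds will be at roughly stages 25–29. The older ones are thicker and their cores may stain weakly, but this is routine material with suitable proteinase treatment, and the left bud shares the limitation. Sectioning a few would check the deep domain.

Finally, noggin changes growth and suppresses cartilage formation, so missing tissue could be scored as lost expression. That matters most in the central condensations at 72 hours. At 48 hours, corresponding regions should still be recognisable enough for a rough score.

We should therefore expect the share lost to approximate the share that depends on noggin-sensitive BMPs, perhaps falling slightly short where blockade is incomplete. If nearly all the mesenchymal domain depends on them, nearly all should disappear in well-infected buds. We can proceed as planned, giving more weight to 48 hours if later buds are distorted, and checking viral coverage before calling any persistent patch independent.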